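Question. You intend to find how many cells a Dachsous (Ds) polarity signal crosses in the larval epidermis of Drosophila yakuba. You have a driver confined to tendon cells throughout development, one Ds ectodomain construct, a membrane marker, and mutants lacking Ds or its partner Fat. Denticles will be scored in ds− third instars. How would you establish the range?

Model answer. Leaky expression in the responding cells is the obvious worry, but this driver is confined to tendons.

The subtler difficulty is that we supply a whole molecule to learn about one interaction. Anything added can disturb a system by other routes, and an untreated comparison cannot separate them. Calcium, for example, can stimulate a transporter in artificial vesicles even after its calcium sensor is deleted, probably by stabilising the membrane.

Here, the equivalent of deleting the sensor is removing Fat. Without that test, any remote disturbance would be read as relay, inflating the range. In D. melanogaster, Ds expression does shift distant rows when no Ds–Ft signalling is possible. Nobody knows why, and for D. yakuba it remains a suspicion.

I would therefore express the construct in both ds− and ft− animals, pairing each with its own driver-only baseline. I would score at least five larvae per genotype blind, and confirm that rows touching the tendons are not clearly repolarised in the ft− control. Working outward, I would count rows only while their shift toward the source exceeded the control's.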